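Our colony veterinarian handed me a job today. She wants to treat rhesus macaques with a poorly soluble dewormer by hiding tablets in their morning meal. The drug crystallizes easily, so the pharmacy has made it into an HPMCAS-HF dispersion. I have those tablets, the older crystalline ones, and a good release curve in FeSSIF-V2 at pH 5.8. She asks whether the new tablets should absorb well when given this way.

What will these tablets actually sit in? I have no intestinal pH values for our rhesus, but fed cynomolgus monkeys reportedly run around 5–6, so I cannot assume 5.8. A few tenths lower, this polymer scarcely dissolves. The dewormer could turn crystalline inside a soggy tablet before reaching anywhere less acidic, and my one curve would never show it.

So my first task is to make FeSSIF-V2 at pH 5.0, 5.5, 5.8 and 6.0, changing nothing else. I'll measure crystalline solubility in each and load at least double that. Both products get three vessels per pH, for five hours at 75 rpm. Whatever remains goes under the polarizing microscope, since I need to tell drug that is merely waiting from drug that has crystallized.

If the dispersion only matches crystalline solubility at 5.0–5.5 and leaves crystals, while the old tablets behave alike throughout, I'll tell her that mealtime dosing risks weaker, much later exposure. Supersaturation everywhere would reassure me. I'm borrowing slim evidence from another species, though, so I'll propose fed and fasted blood levels out to 48 hours.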